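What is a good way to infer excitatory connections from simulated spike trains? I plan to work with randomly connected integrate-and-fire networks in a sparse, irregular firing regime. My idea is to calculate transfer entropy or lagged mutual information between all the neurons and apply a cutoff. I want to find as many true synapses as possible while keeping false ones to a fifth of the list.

An excitatory spike raises its target's chance of firing shortly afterward, but network activity also produces pairs in which one cell's spike predicts the other's silence. Both your measures score either pattern highly. The anticorrelated pairs are mostly unconnected, and a cutoff strict enough to exclude them loses many real synapses. Removing them first can give seven to nine times the connections at 80% precision, for 20 ms bins.

1. Settle the lag. Excitatory synapses can score negative when it is wrong, as happens in small, fast-firing models with delays of about two bins or more. With precise timing and varied delays, look for positive peaks in 1 ms cross-correlograms before discarding anything. Try scanning lags and signing at each pair's peak, checking the full pipeline against known wiring.

2. Convert the trains to ones and zeros. For each pair, count the combinations of i's state and j's state at the chosen lag, ordinarily the next bin, giving n11, n10, n01 and n00.

3. Multiply the information score by the sign of n11·n00 − n10·n01, and keep positive pairs only.

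4. Raise those scores to the exponent that minimizes their skewness.

5. Calculate background as i's mean outgoing score times j's mean incoming score, omitting the pair itself. Regress the scores on it and take residuals.

6. Let v be the standard deviation of i's outgoing residuals times that of j's incoming residuals. Divide each residual by sqrt(max(v, median v)). This adds little for your measures, though it is decisive for lagged coincidence counts.

Expect the largest gain from step 3 and nearly as many extra connections from step 5, although their order could account for that ranking. Inhibitory and unused synapses will be missed, and a negative score doesn't demonstrate inhibition. Apply your cutoff to the rescaled residuals and report the survivors as candidate excitatory synapses.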